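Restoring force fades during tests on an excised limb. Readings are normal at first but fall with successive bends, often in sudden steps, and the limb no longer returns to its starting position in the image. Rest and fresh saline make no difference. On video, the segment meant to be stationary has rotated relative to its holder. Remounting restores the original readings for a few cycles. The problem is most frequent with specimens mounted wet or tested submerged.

The limb is slipping in its holder. Each slip rotates the fixed segment, so the joint bends less than commanded and the force drops. Recovery after remounting shows that the joint is still sound. Most likely, water is preventing the adhesive from bonding or lubricating the clamp. A short grip on a smooth, round segment makes it worse, because little resists rotation.

Mount it so that shape holds it as well as glue. Keep the joint wrapped in damp tissue, blot the mounting region, roughen it lightly, wipe it with a little ethanol and let that surface dry. Pot at least half the segment in a short tube with epoxy, or cyanoacrylate gel for a small limb, staying clear of the joint. Add a fine cross pin through both tube and segment, or two thread lashings spaced well apart if a pin would catch tendons or split the specimen. Let the adhesive cure before submerging. If you use a clamp, give it grooved jaws lined with waterproof abrasive paper, since simply tightening can crush the segment and loosen the grip.

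Inspect a failed mount to see which part needs attention. Glue that has peeled cleanly off the limb points to a wet or greasy surface, soft glue points to incomplete curing or poor water resistance, and a flattened segment points to overtightening. If it is hollow and collapsing, support it with an internal pin.

To check the fix, mark both segment and holder, then film twenty or thirty submerged cycles at your largest bend, after soaking for the length of a normal test. The marks should stay aligned. A small, smooth decline over the first few cycles is ordinary tissue conditioning.

If slight movement persists, track both segments and use the true joint angle, or test in humid air with saline dripped on the joint. The same tracking may rescue existing runs where the rotation stayed in the image plane. Otherwise, keep only the cycles before the first slip.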